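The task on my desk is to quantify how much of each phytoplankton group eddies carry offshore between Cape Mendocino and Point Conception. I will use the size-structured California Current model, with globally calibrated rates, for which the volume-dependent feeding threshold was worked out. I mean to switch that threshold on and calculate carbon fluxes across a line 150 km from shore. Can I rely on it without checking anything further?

For getting diatoms to dominate the coast in this model, yes. A refuge shared by all grazers leaves them scarcest, even with respectable chlorophyll, so my eddies would be loading the wrong community.

I will set T = 0.012·V^0.27 mmol C/m³ for a grazer of V µm³. The saturation and refuge factors become X/(X + k)·(1 − exp(−ΛX)), with X = max(F − T, 0), F the preference-weighted prey total, k the half-saturation constant and Λ = 1 m³/mmol C.

Coastal dominance does not tell me that the amounts are good enough for fluxes, though. The largest diatoms will still be missing, and the grazers will be mainly nano- and microzooplankton. One comparison covers this. I will set the run beside its shared-refuge twin and cruise observations, looking at group biomass, chlorophyll, grazer sizes and zooplankton carbon relative to phytoplankton carbon.

Since I am reporting phytoplankton transport, I can tolerate a shortage of big grazers. I will switch the threshold on, make that comparison and calculate the fluxes if the coastal stocks are acceptable.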